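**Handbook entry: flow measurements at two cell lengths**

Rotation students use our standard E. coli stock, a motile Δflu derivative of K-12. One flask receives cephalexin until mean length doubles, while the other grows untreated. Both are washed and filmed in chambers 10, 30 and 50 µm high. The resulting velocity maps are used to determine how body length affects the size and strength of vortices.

The natural first move is to compare the two flasks directly, and here that is right. Such comparisons become misleading when cephalexin elongation increases clumping through Antigen 43. Our stock lacks flu, which encodes that adhesin, so proceed with the existing strain.

1. Match volume fractions from about 0.0005 to 0.1 at each height. Equal cell counts would give the longer cells roughly twice the volume.
2. Record density and swimming speed where you film, because both can vary between loadings.
3. Fourier transform each velocity map and compute E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), with wavenumber q and image area A. This separates flow structure from overall speed.
4. Locate the high-density peak q* and report π/q* as vortex size, since the peak marks the dominant scale.
5. Subtract the dilute value from E(q*) to remove the contribution of independent swimmers.
6. Interpret amplitude differences as effects of length. Weaker motion in longer cells is plausible, as is little difference in the shallowest chamber, so neither is a reason to discard a run.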